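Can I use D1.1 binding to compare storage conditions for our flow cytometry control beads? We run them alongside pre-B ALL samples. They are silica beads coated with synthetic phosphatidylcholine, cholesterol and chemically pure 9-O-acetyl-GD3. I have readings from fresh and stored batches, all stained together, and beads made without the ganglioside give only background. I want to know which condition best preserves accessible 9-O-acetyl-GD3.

Most people would subtract the blank and compare each stored batch with fresh beads, and that is the right approach here.

The time to question what D1.1 is binding is when the sample contains cellular glycoproteins. Pre-B ALL lysates give numerous bands with this antibody, including one ascribed to sialylated nucleolin near 100 kDa and another near 75 kDa. Proteins can keep their 9-O-acetyl sialic acid through a gel and transfer, and fluorescence from leukemia cells cannot be treated as purely ganglioside. Your coating, however, is made entirely from defined lipids. It contains no cellular proteins, and the matched blank shows that binding depends on the added ganglioside.

Gate on single beads and take the median fluorescence. Calculate percent signal retained as 100 × (stored − blank) / (fresh − blank). Keep antibody concentration and detector settings constant, work within the assay's responsive range, and summarize across independently prepared batches. Choose the condition that retains the most signal at your intended storage time. These beads need no protein analysis.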